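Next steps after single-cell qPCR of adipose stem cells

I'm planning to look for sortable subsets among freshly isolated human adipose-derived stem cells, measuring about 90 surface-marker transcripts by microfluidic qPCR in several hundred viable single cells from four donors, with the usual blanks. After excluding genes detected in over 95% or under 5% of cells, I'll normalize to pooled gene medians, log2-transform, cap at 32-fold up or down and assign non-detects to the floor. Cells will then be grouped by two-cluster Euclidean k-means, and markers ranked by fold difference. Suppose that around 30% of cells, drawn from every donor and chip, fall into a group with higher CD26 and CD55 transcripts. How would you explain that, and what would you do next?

Let's ask what could produce this split. Two-cluster k-means always returns two groups, so their existence alone proves little. However, an arbitrary cut would not particularly favour CD26 and CD55, which are known to occur together on an interstitial progenitor population in adipose stroma. Changing the cluster number might move the boundary or subdivide the group, but is unlikely to remove that association. Its presence in every donor and chip also argues against a batch effect.

Could we be separating cells by RNA recovery? Putting non-detects at the floor gives dropout considerable weight, and gene medians do not correct each cell's input. If that dominated, we would see nearly every gene higher in one group. We can check detection counts and the excluded ubiquitous genes, but this particular marker pair makes biology the likelier explanation.

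Our best reading is a real CD26-high, CD55-high progenitor subset, possibly one end of a continuum, with 30% as an approximate size. After checking that it persists with other cluster numbers, we would stain fresh cells for both proteins, sort double-high and double-low fractions, and confirm their transcripts. We would then compare colony formation, proliferation and differentiation before claiming any functional advantage.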